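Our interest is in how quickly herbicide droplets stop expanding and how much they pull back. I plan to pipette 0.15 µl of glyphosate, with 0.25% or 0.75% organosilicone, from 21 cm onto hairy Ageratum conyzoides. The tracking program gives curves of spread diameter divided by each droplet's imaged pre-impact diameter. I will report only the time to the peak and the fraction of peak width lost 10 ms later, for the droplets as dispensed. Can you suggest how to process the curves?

You can read both quantities straight from the exported curves.

Trouble comes when the height of such curves is used to rank coverage. Pipetted glyphosate on Ageratum conyzoides wets more leaf at 0.75% organosilicone than at 0.25% despite a lower ratio, an effect tentatively put down to bubbles enlarging the initial diameter. You are reporting only a time and a fraction, and that diameter drops out of both, whatever determines its size.

For each droplet, set the clock to zero at first contact and note when its curve peaks. Dividing a whole curve by a constant cannot shift that moment.

Next read the peak value, P, and the value 10 ms later, L. Fractional retraction is (P − L)/P. Both readings share one divisor, so the answer equals what you would get from raw widths in millimetres. Any physical effect of enclosed air on the motion belongs to the droplets as dispensed, which is what you are describing.

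Average each quantity by leaf and formulation, and compare the two mixtures using your existing curves.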